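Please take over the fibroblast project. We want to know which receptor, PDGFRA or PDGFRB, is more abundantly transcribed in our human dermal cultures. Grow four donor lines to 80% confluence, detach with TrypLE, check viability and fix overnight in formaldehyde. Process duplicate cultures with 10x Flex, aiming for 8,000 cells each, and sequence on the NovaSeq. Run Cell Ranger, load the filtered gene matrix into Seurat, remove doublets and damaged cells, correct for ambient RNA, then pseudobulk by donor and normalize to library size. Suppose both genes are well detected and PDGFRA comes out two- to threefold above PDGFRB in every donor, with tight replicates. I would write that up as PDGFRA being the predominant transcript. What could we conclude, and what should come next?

Before interpreting the ratio, we should trace how each transcript becomes a count. TrypLE can clip surface receptors, but we are measuring RNA, and brief detachment followed by fixation is unlikely to shift it severalfold. Confluence and serum can affect receptor expression, although that simply ties the answer to these culture conditions. Doublets and ambient RNA are handled, and with both genes well detected, dropout is not a persuasive explanation.

The important step is the Flex chemistry. It counts pairs of probes that have hybridized to fixed RNA and been ligated. PDGFRA and PDGFRB are read by different probes, each with its own hybridization efficiency, ligation efficiency and access to the crosslinked target. The number of contributing pairs and their isoform coverage can also differ. Each total is therefore transcript abundance multiplied by an unknown factor specific to that gene, and those factors could plausibly differ by twofold or threefold.

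When we compare one gene across cultures, its factor largely drops out. When we compare two genes, it stays in the ratio. Library normalization divides both by the same number, and unique molecular identifiers remove amplification duplicates without recovering molecules the probes missed. Agreement among donors does not help either, because every donor meets the same probes. Even dividing by probe number would leave their efficiencies unknown, so equal abundance, or a PDGFRB excess, could produce your result.

We could conclude that both genes are expressed and that PDGFRA consistently gives more Flex signal. I am confident that calling it the predominant transcript risks mistaking probe performance for biology, although it may prove true. I would add one measurement before making that claim: reverse-transcription digital PCR on unfixed RNA from the same four lines at the same confluence, targeting exons shared across each gene's main isoforms. We would calibrate it with quantified RNA standards for both genes, carried through reverse transcription, and let that ratio decide.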